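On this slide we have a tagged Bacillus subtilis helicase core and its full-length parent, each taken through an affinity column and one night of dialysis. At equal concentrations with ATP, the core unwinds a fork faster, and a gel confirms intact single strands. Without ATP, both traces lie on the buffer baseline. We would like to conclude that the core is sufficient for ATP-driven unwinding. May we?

Yes, we may. Leftover nucleotide becomes a concern when a trimmed helicase works although you have given it no fuel. That is when you compare the constructs' A260/A280, prolong dialysis and ask whether ATP dependence comes back. Here the core does nothing until ATP arrives, so there is no unexplained activity for retained nucleotide to account for. Fit the initial rates, subtract the baseline and report that the core unwinds this fork in an ATP-dependent manner. As always, repeat with independent preparations before making much of the difference in speed.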